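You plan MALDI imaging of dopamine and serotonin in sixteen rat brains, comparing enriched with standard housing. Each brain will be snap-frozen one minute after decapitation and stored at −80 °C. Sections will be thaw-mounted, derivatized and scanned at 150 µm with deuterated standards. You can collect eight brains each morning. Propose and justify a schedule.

Model answer: Freezing suspends enzymes without destroying them, so a rapidly consumed analyte can be depleted during handling. Labile neuropeptides suffer this even with a one-minute delay, and a schedule for them would have to include heating each fresh brain at 95 °C.

The problem requires an analyte that changes appreciably in the time available. Dopamine and serotonin are not peptidase substrates, and in promptly frozen rat brain their signals are similar with or without heating. Their metabolites are more sensitive, but are not being measured.

Ordinary snap-freezing is therefore appropriate. Collect four rats from each group on each of two mornings, alternating groups over the same hours. Freeze each brain at one minute as planned, and include both groups in every imaging run.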